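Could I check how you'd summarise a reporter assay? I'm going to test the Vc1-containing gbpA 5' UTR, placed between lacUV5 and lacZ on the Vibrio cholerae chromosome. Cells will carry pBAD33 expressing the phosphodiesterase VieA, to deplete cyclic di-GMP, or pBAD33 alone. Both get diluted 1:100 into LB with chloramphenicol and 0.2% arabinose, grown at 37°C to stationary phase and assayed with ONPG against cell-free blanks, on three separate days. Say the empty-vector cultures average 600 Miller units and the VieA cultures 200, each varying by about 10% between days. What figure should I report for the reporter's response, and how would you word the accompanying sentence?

If I imagine this result turning out to be misleading despite clean blanks and consistent days, I first suspect the attribution to cyclic di-GMP. Empty vector controls for arabinose and chloramphenicol, but it cannot reveal effects of making extra VieA, which also has receiver and DNA-binding domains. Could burden explain the drop? It would have to remove two thirds of the beta-galactosidase per unit of cell density, and I would expect that much stress to show as clearly poorer growth. A non-catalytic regulatory effect is possible, but VieA is an active phosphodiesterase and Vc1 binds its substrate, so depletion is much the likelier cause. A catalytically inactive VieA would test this directly, although the measured ratio would stand either way.

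Next I wonder about light scattering, which cell-free blanks miss. With the usual OD550 correction or a clearing spin, the residue should be small beside 200 units. Even a shared background of 20 units would only move the ratio from 3.0 to about 3.2.

So I would report a threefold decrease, equivalent to 33% of control activity. I would calculate the ratio within each day and give its spread, which should be roughly ±0.4 if the 10% variations are independent. My sentence would be: "Expression of the phosphodiesterase VieA reduced beta-galactosidase activity from the lacUV5-gbpA 5' UTR-lacZ reporter threefold relative to empty vector (200 versus 600 Miller units, means of three independent experiments), consistent with cyclic di-GMP promoting expression through the Vc1-containing leader."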